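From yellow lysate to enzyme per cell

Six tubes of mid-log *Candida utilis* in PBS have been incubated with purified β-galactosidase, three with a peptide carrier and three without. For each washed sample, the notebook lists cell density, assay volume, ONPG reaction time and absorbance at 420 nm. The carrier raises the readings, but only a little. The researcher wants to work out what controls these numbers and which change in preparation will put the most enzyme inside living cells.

Keep the walls intact, and deliver with Xfect peptide to early-log cells in salt-free 10 mM MES, pH 6.0.

To see why, note that color accumulates in proportion to enzyme per cell, cell number and time. Dividing out the last two gives:

A = OD420/(minutes × assay volume in mL × OD600).

A includes internal and surface enzyme. Stripping the surface before lysis, using 1% trypsin in PBS at 37°C for five minutes followed by washing, leaves mainly uptake. Subtracting the carrier-free value isolates the peptide's contribution.

If the wall limited that uptake, removing it would raise A substantially. Yet spheroplasts and intact cells load similarly, despite the enzyme's 465 kDa mass, so digestion mostly adds fragility. A responds most to buffer and also to growth phase. Optimizing both should raise it about two- to threefold.

Accordingly, take YPD cultures below OD600 1 and suspend about 4 × 10⁷ cells per mL in the MES. Precomplex 4–5 µg enzyme for 30 minutes at room temperature and apply it for 60 minutes. These settings rest on a single strain, so verify them against PBS and mid-log cells, with free-enzyme controls for each buffer.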